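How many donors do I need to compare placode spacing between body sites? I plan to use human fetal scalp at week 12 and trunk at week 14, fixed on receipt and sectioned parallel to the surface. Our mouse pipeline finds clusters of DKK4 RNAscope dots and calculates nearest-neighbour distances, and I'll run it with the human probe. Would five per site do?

Your sample size depends on a detection step imported from another animal. Organs that look alike across species can differ in individual genes, and when the gene used to find them is one that differs, replication only repeats the failure.

Your software needs DKK4 clusters, and you should expect none. In uncultured human fetal skin, DKK4 stains at background, although other WNT targets are expressed in the placodes. The evidence is limited and the reason unknown, but the pipeline is likely to report no placodes or measure distances between stray dots. An RT-PCR band would be no reassurance, since PCR amplifies transcripts too scarce to see in sections.

Take your coordinates from EDAR, FGF20 or SHH, and calculate donor numbers from the variation between donors in a pilot scored that way. If you keep a DKK4 channel, reserve some live skin to test the probe. Culture it for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control. Expect weak signal with vehicle and a clear increase with stimulation. If you see that while native EDAR-positive placodes stay blank, report DKK4 as below detection.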